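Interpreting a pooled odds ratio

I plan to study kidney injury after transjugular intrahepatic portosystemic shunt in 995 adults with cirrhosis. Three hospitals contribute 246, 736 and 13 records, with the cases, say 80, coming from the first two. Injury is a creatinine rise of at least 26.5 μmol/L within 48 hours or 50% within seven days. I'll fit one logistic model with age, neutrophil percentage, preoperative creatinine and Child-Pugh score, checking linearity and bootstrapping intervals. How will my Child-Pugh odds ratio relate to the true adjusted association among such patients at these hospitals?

Let's start with what else differs between our high and low Child-Pugh patients. One candidate is the hospital, which our model omits. To distort the slope, hospitals must differ in both severity and injury risk. Suppose the two large ones differ by half a Child-Pugh point and twofold in adjusted odds. With a score standard deviation near two, we shift the per-point odds ratio by roughly 2%, against a rough sampling margin of 10 to 15%. A hospital indicator would check this easily.

Next we look at the third hospital's zero cases. At 8% incidence we expect about one case among 13, and none about a third of the time. Those records carry little weight and cause no separation in a pooled model.

We might also detect more injury in sicker patients because they get more creatinine tests. That error wouldn't cancel, but it needs substantially uneven testing, and early bloods are routine after this procedure.

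With 80 events for four or five coefficients, we should get an odds ratio close to the true adjusted association, with at most slight small-sample exaggeration and a bootstrap interval that fairly reflects its uncertainty. It will mainly describe the two large hospitals, conditional on our three covariates.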